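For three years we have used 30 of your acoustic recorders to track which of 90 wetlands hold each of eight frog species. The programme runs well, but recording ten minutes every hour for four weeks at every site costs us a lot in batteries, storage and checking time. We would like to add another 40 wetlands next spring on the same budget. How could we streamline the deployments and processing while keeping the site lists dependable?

I'd shorten deployments to about two weeks and record only at night, after testing that schedule on your archive. Subsample the three years of recordings and find the leanest schedule that gives each species a 90 to 95% chance of detection where present. Let the hardest species set the limit.

My starting design would be:

- Record three to five minutes per hour for six hours from sunset. That cuts daily audio from 240 minutes to 30 or fewer. Keep later or daytime slots only if a species needs them.
- Run five rotations of 26 sites, leaving four recorders spare. With changeovers, that takes about the same twelve weeks as three rotations of four weeks, and one set of batteries may last several rotations.
- Record in mono at 22 or 24 kHz, provided your highest calls fall below about 10 kHz.
- Train a classifier, such as a custom BirdNET model, on your verified calls. Review the highest scoring clips for each species and site, and stop once you have a clear confirmation.
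- Before listing a species as undetected, check its top 20 to 30 clips and listen to a few warm, wet nights. Audit about a tenth of sites more fully.

The main risk is that a fortnight misses a species' breeding window. Assign rotations using past calling dates, visit temporary wetlands while they hold water, and use the spares to extend deployments that hit cold or dry spells. If early and late breeders barely overlap, two separate weeks per site will work better, at the cost of twice the visits.

Cost the travel before committing, since extra driving could swallow the savings. If it does, survey a core of 50 wetlands annually and alternate two groups of 40, which keeps you at 90 a year. Either way, rescore the earlier years on the reduced schedule so that the change in effort doesn't look like a decline.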